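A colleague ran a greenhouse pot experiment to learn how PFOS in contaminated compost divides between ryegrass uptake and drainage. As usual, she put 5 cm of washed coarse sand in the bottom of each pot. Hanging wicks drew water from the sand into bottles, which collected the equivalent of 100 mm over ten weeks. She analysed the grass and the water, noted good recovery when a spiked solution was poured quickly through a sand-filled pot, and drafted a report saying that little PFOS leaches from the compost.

Compare the drainage collected with the drainage PFOS needs to cross the sand before accepting this conclusion. Wicks pull water out of the bed, creating air-water interfaces that hold PFOS just as they do beneath a lysimeter. The required depth is D = L(θ + KA). With thickness L = 5 cm, water content θ = 0.07, interfacial coefficient K = 0.15 cm and interfacial area A = 43 cm⁻¹, D is about 325 mm. Her pots passed less than a third of that, so much of what left the compost may still be in the sand.

The recovery check does not settle the matter, because a fast pour floods the pores and supplies a large volume. As the calculated delay could be off severalfold, she should repeat the check at her normal watering rate, with the wick fitted and a conservative tracer alongside PFOS.

She should also extract each bed with its pore water and count that mass as released from the compost. Future pots should omit the sand, or keep D below about 10 mm. Stainless mesh is a reasonable replacement, though it needs the same slow test.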